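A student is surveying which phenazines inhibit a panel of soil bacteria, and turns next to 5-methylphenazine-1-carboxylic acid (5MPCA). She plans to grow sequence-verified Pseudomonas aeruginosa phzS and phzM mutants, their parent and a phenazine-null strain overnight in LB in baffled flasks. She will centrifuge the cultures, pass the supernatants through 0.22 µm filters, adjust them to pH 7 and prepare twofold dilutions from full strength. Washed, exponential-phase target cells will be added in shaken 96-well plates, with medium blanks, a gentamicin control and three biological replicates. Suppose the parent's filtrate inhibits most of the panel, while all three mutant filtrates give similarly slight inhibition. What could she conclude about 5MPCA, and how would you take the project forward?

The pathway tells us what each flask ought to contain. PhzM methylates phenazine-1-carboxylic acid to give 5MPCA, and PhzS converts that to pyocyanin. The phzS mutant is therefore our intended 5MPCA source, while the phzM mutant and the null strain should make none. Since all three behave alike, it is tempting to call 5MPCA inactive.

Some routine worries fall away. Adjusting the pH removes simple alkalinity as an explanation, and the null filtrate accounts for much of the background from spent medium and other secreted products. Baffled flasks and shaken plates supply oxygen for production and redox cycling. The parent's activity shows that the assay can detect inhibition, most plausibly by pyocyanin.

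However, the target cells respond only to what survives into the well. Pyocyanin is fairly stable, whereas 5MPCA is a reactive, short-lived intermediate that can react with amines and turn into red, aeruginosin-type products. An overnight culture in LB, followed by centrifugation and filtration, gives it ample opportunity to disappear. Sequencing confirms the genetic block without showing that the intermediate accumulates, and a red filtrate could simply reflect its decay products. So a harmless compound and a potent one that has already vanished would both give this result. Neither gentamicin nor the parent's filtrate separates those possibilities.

What would separate them? We need to measure the compound, because decay is only one way for it to be missing. The mutant might make very little, or convert it into something else, and then even fresher filtrate or living cells could give another uninformative negative. Laboratories have had mixed results with phzS mutants as a source, so I would not assume either way for her strain.

I would conclude only that this filtrate has little activity beyond background, leaving the activity of 5MPCA unresolved. Next I would run positive-mode LC-MS on fresh filtrates, prepared exactly as for the assay, looking for 5MPCA at m/z 239.0815 with the phzM and null strains as negative controls. If it is plentiful, the weak inhibition becomes evidence about that dose under these conditions. If it is scarce or absent, I would repeat the panel with filtrate from E. coli expressing phzA-G, phzM and a late-frameshifted phzS, confirmed by the same analysis and compared with empty-vector filtrate. That tests a mixture of 5MPCA and its spontaneous derivatives, so any inhibition should be attributed to the mixture.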